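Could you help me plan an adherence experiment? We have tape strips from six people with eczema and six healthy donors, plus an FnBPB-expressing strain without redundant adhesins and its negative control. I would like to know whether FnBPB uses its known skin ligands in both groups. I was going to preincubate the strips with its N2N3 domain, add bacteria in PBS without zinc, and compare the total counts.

A quick reading could declare those ligands irrelevant because counts stayed level. The domain may cover them while linking to bacterial FnBPB, creating clumps even in your buffer.

Rely on ClfB's domain, which shares ligands with FnBPB. Give portions of every sample buffer or 6 µM ClfB, FnBPB, or ClfA domain, the last as a nonbinder. Tally clustered and total bacteria. A fall specific to ClfB indicates common ligands.

The linking explanation is provisional, so try capturing both strains on immobilised FnBPB domain. Pilot the eczema samples first, because they expose extra corneodesmosin.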